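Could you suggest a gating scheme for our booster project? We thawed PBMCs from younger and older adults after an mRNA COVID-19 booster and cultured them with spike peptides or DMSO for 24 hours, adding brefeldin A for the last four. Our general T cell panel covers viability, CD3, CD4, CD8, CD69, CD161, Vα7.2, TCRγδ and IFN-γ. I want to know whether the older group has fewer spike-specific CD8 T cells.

Remove the unconventional T cells before you draw a CD8 gate. Over 24 hours, IFN-γ from spike-specific cells activates MAIT, γδ and NK cells, which can end up as most of the IFN-γ+ events. MAIT cells are mostly CD8+ and their abundance varies with age, so they could create your age difference. DMSO subtraction leaves this signal in, because it arises only where there is a peptide response. Requiring CD69 also fails, as bystanders upregulate it.

1. Select live, single CD3+ lymphocytes, which drops NK cells.
2. Remove TCRγδ+ events.
3. Remove cells that are both Vα7.2+ and CD161-high. Either marker alone would also catch conventional cells.
4. Gate CD4 and CD8 on what remains, then IFN-γ.
5. Express IFN-γ+ cells as a percentage of the conventional parent, and subtract the DMSO value gated the same way.

Compare each donor's result with and without the exclusions. Also check that MAIT frequency is similar in the paired wells, since cells that lose their markers can slip through. For future batches, stimulate for about eight hours.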